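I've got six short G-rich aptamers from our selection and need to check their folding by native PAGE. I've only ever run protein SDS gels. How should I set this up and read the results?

Use your protein mini gel apparatus, washed free of SDS, with a continuous gel and no stacking layer. The main differences are that you keep everything cool and include potassium throughout to preserve quadruplex folds.

1. Cast a 15% gel, or 20% for oligos under about 25 bases, using 19:1 acrylamide to bisacrylamide in 0.5× TBE with 10 to 20 mM KCl. Use the same buffer in the tank. If your selection required magnesium, include it and omit EDTA.

2. Prepare each aptamer at 2 to 5 µM in selection buffer and fold it as you did during selection. Otherwise, heat to 95°C for five minutes and cool slowly.

3. Include a small DNA ladder and a length-matched unstructured control, ideally a mutant with its G runs disrupted. A known quadruplex, such as the thrombin binding aptamer, is a useful positive control.

4. Add glycerol to 5 to 10% and load about 100 to 200 ng without reheating. Put tracking dye in a spare lane, where it cannot obscure bands.

5. Run towards the positive electrode at 80 to 100 V in a cold room until bromophenol blue is about two thirds down, allowing two to three hours. Lower the voltage if the plates feel warm.

6. Stain with SYBR Gold for 15 to 20 minutes. Staining varies with sequence and fold, so treat intensities as approximate.

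A sharp band ahead of the control suggests a compact monomer, while one level with it may be unfolded. Slower bands suggest multimers or alternative folds, smears suggest structures changing during the run, and material in the well suggests aggregation. In aptamers with runs of two guanines, loop arrangement can put a folded monomer slightly behind the control, so do not call that band a dimer from position alone. The ladder helps compare gels but will not give true sizes.

If you see several bands or a slow one, check purity on a urea gel and refold at tenfold higher and lower concentrations, since multimers gain as concentration rises. Confirm promising candidates by CD, comparing potassium with lithium, because mobility alone cannot distinguish a quadruplex from a hairpin.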